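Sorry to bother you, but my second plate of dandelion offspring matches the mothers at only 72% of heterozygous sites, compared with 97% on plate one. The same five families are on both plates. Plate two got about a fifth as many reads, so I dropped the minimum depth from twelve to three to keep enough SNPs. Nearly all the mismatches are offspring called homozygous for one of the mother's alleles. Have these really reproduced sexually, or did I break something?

This is almost certainly an effect of low depth, and it's fixable. With three reads, a diploid heterozygote shows only one allele 25% of the time. In a triploid, as most apomictic dandelions are, it's about 33%. That produces just the kind of false homozygotes you're seeing, at about the right rate.

The quickest check is to plot plate two's match rate against depth, which should climb towards 97% at twelve or more reads. If too few sites are that deep, downsample plate one to a fifth of its reads and rerun it with the minimum of three. A fall to around 72% would confirm the explanation.

For the analysis, restore the minimum of twelve and check that the caller's ploidy is right. A few hundred good SNPs per offspring are plenty. If you don't have that many, use the read counts directly, comparing each offspring with its downsampled plate one siblings, or sequence the libraries further. Check duplication first, because heavily duplicated libraries are better remade.

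A few real sexual offspring could still be hiding in the noise. Look for individuals with an excess of alleles their mother lacks, which suggests outcrossing, or homozygosity that persists at high depth, which suggests selfing. Re-extract those before believing them.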